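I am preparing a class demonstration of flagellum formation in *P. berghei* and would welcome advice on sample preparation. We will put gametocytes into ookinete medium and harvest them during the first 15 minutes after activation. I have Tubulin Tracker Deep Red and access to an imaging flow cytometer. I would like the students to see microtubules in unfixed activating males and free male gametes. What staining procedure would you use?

The usual first choice is to add the dye straight to the cells, and that is right for your samples. Trouble arises with intact ookinetes at around 24 hours, which appear to shut the probe out. They need a 2-minute exposure to 250 µg/mL lysophosphatidylcholine and a wash, after which some will label. Your harvest ends at 15 minutes, and activating males and male gametes stain without that help.

Make up PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Dilute the tracker 1:2000 in it and stain for 45 minutes at room temperature. Resuspend in Dulbecco's PBS without calcium or magnesium, pass through 40 µm mesh, and acquire. Unfixed cells can keep developing during staining, so have students identify stages from the images.

The evidence on which stages label is modest, and laboratories do not all agree. Rehearse once with an unstained control, confirming exflagellation by brightfield and checking that the flagella fluoresce in the stained sample.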